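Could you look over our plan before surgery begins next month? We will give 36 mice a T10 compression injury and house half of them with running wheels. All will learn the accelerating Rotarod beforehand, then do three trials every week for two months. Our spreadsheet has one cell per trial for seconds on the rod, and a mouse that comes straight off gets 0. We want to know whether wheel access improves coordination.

Add a second cell recording whether the mouse tried. Even well-trained animals may refuse after injury, and your sheet would call that inability. If 40% refuse in each group regardless of ability, the group difference shrinks by 40%, while the zeros can add considerable scatter.

Write these rules down before surgery:

1. An attempt means grasping with the forepaws and working to stay on, which a T10 injury leaves possible. A blinded operator records this before latency and films the trial.
2. Attempts get their measured time, including 0 s when the mouse cannot support itself.
3. A mouse that jumps, lets go without effort or never grasps gets a rest and up to two retries. Check for pain, illness and cage-lid grip. Persistent non-attempts are refusals, with latency blank.
4. Average only attempted trials. Sessions with none are missing.
5. Report refusals by group and week. Since they may reflect impairment, also analyze them as zeros and state whether the conclusion changes.

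This criterion is unvalidated, and experience in rats may not transfer to mice. Pilot it with two blinded raters, keeping open-field scores primary unless participation is good.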